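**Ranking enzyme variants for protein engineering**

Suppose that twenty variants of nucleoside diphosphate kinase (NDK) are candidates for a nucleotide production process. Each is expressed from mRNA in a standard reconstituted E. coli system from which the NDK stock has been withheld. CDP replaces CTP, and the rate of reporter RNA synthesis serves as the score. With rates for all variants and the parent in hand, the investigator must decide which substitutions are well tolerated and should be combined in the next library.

A hasty ranking would label inactive variants as tolerated and carry damaging substitutions into the next library. Every score includes CTP made by host NDK contaminating the reagents. If that supply already saturates the reporter, subtracting a blank cannot recover the differences. When a reaction lacking NDK mRNA gives substantial signal, rebuild the system and repeat the measurements.

The first decision is to exclude trigger factor. This chaperone is nonessential for translation, and its associated NDK activity can outlast purification that clears other proteins. Next, subject the remaining tagged proteins to two rounds of affinity chromatography under stringent conditions. Sediment the ribosomes twice from buffer containing 0.33 M KCl and 1% Triton X-100 (150,000 g, two hours, 4°C), and restore them to low-salt buffer.

Because the evidence for this treatment comes from a single laboratory, test the finished mixture against a blank and NDK standards of 1.6 and 16 nM. Score variants only once the parent mRNA gives a clear response. Expect reduced translation, and retain some less purified mixture to check whether low scorers are simply expressed poorly.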